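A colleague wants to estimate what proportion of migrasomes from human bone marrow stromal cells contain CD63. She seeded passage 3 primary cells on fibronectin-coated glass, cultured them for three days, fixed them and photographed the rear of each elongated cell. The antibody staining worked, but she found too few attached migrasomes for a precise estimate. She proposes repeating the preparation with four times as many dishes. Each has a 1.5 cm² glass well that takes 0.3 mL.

Review: Before scaling up, she should try poly-L-lysine. Her estimate depends on having enough migrasomes to score, and her preparation assumes that they all come from crawling. These cells also leave fibres and migrasomes when they stay put and draw in their margins. Poly-L-lysine tends to yield more per cell than fibronectin, collagen IV or laminins. Firmer fibre attachment is the likely reason, although it is unclear whether more migrasomes form, more are retained, or both.

I recommend the following revision.

1. Coat at 5 µg/cm². Multiplying by the area and dividing by the volume gives 5 × 1.5 ÷ 0.3 = 25 µg/mL. Prepare fibronectin controls at the same density.
2. Plate cells at passages 3–5 in low-glucose DMEM containing 10% fetal calf serum, leaving room between their fibre networks.
3. Fix with paraformaldehyde after about 24 hours. Waiting three days can lower attached counts as migrasomes come loose.
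4. Stain with fluorescent wheat germ agglutinin before any permeabilisation for CD63. Since this labels membranes generally, check a subset for TSPAN4.
5. Photograph the entire border of each cell, whatever its shape. Search fibres, forks and tips for both small triangular and large round migrasomes. List detached ones separately.
6. Score the fractions of cells with fibres and with migrasomes in over 150 cells per replicate, and migrasomes per cell in over 50. Do this in three independent experiments.
7. Choose the coating with the consistently higher median count, then divide CD63-positive migrasomes by all migrasomes scored on it in each experiment.

Support for the coating advantage is still narrow, so her own gain should determine how many dishes she needs. She should also report the coating alongside the CD63 proportion. If her claim concerns migration trails or a physiological matrix, she should use fibronectin or laminin-411 and accept the extra imaging.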